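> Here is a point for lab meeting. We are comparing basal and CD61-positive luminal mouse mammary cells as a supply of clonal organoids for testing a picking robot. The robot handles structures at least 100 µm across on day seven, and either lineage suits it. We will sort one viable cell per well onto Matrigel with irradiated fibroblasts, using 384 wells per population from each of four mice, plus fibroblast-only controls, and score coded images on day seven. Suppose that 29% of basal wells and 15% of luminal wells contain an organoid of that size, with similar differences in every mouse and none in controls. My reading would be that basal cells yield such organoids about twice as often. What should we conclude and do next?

Your numbers come to about 111 usable wells per basal plate against 58 per luminal plate, a ratio of 1.9. With 1,536 wells per population and a similar gap in all four mice, chance is a poor explanation. What deserves a moment is whether a scored structure really is an organoid grown from the one cell you deposited.

Suppose it isn't. Basal cells are contractile, so one might gather irradiated fibroblasts into a clump, which the fibroblast-only wells would never reveal. But a lone cell would have to assemble a body 100 µm across that passes for an organoid on coded images, and do so often enough to explain fourteen percentage points. Ordinary proliferation is much more plausible, since mammary epithelial cells are known to grow well with Matrigel and feeders. Sorted doublets could also compromise clonality, but they would have to be common and heavily biased towards basal wells, and nothing in a single-cell sort as described suggests that.

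Might the size cutoff favour one lineage? As I know these cultures, luminal cells tend to make hollow cysts and basal cells more compact structures, so equal diameters need not mean equal cell numbers. That would matter if you were comparing proliferation. Your robot needs a diameter on day seven, though, and you measured exactly that. Likewise, the populations may differ in surviving the sort or in their response to fibroblasts, but both effects belong to the real yield of the procedure you will use.

The remaining practical worry is that basal cells could be too scarce to be the better supply. At a few hundred cells per plate, a mouse should provide far more than you need, so wells and Matrigel are the limiting resources.

I would therefore accept your reading with considerable confidence: under these conditions, a sorted basal cell yields an organoid of pickable size about twice as often as a CD61-positive luminal cell. Use basal cells, plan on roughly three and a half wells for each organoid needed, and start testing the robot.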